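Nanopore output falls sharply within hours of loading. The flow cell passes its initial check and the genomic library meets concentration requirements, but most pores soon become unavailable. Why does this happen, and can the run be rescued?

The likeliest cause is pore blocking by tangled DNA or material carried over from extraction, and a nuclease wash often recovers much of the lost capacity. Concentration measurements reveal neither problem.

Check the MinKNOW pore activity and pore scan plots to separate the possibilities:

1. A growing unavailable fraction with a clean sample suggests very long or structured DNA. Wash and reload, and shear the next preparation to about 15 to 25 kb unless you need ultra-long reads.
2. Rapid blocking with poor purity suggests polysaccharides, phenolics or protein. Expect A260/280 near 1.8, A260/230 around 2.0 to 2.2, and reasonable agreement between Qubit and NanoDrop. If these are off, repurify with beads or a gravity-flow genomic column, or use CTAB for polysaccharides.
3. Patches of dead channels, or many saturated ones, suggest bubbles or membrane damage from detergent or solvent. Those pores will not recover.

To rescue the run:

1. Pause it and use the Flow Cell Wash Kit, allowing the full incubation of about an hour so the DNase can clear the pores. Draw back any air at the priming port first.
2. Reprime and load fresh library at the kit's recommended amount. Check molarity against fragment length, since an adequate mass of long DNA may contain too few molecules.
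3. Resume and check the pore scan. Several hundred recovered pores on a MinION are worth using, and you can usually repeat the wash two or three times.

If you have no spare library, recover the loaded one using Nanopore's library recovery protocol before washing, because the nuclease will destroy it.

Should output collapse just as quickly again, clean up and shear the DNA before committing another flow cell. For stubborn samples, a PCR-based library usually sequences much better, at the cost of read length and methylation information. Next time, prepare enough for three loads and wash when the active pores fall to about a third of their starting number.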